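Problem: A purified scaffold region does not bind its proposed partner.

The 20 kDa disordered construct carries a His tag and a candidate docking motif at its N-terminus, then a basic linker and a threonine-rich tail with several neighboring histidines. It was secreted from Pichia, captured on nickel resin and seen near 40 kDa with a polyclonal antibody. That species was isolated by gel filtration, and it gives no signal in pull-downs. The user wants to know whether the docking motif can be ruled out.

The basic linker offers yeast proteases a place to separate the tag and motif from the tail. Once O-glycosylated, that tail alone could run at 40 kDa, and it could bind nickel even in guanidine, probably through its histidines. Your pull-downs may therefore have contained no motif at all.

Edman-sequence the band and compare anti-His and anti-target blots. Look for a small released piece on a stained gel of the nickel eluate. If the band starts beyond the motif, the negative result says nothing about docking. Retest with material whose two ends are verified.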